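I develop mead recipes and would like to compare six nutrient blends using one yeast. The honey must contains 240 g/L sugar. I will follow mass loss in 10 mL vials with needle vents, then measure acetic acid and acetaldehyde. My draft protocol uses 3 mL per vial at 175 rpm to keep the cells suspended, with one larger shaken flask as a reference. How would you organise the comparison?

Make 5 mL without agitation your starting point. For grape must, this gives the closest replicates of the conditions tried, while shaking spreads them apart, probably through aeration.

Shaking could also swamp your nutrient effects. It commonly trims acetic acid in a 5 mL fill, but a 3 mL fill yields far more acetic acid and acetaldehyde than wine contains. Your reference flask's CO2 curve could match the vial average regardless.

Results from different labs conflict, and your must is unusually sweet and made from honey, so run a pilot:

1. Set up four blends with six vials each, both resting and shaken, at 5 mL. Use 2 × 10⁶ viable cells/mL, 26G needles and 24 °C.
2. Record weights two or three times daily.
3. Check that sugar ends below 1.5 g/L before comparing by-products, since mead may stall.
4. For every trait, find 100 × standard deviation / mean within blends and average across blends. Add the averages separately for kinetics and metabolites.

Use the condition with the smaller sums for all six blends.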